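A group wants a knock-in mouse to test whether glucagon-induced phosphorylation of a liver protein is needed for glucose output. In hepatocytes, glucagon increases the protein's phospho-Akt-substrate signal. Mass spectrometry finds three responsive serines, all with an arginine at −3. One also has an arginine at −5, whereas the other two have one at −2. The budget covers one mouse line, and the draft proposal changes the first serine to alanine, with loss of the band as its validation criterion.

Question 1. Is the proposed mouse likely to pass validation?

Answer. No, even if the edit is perfect. The antibody can detect PKA-type sites that have no −5 arginine, so the two untouched serines will probably sustain an induced band. How strong it will be must be measured.

Question 2. Would normal glucose output in that mouse show that phosphorylation of the protein is dispensable?

Answer. It would show only that this one serine is not required under the conditions tested. The protein could still be regulated through the remaining sites, leaving the group's question unanswered.

Question 3. How should the group choose its allele?

Answer. It should first test single, double and triple mutants in cells, with and without glucagon. For each, it should normalize phospho-signal to recovered protein and divide the glucagon-minus-basal difference by the wild-type difference. The triple is the leading candidate because it removes all known responsive sites. Before committing, the group should confirm that its induction is at background, that it retains basal function, and that gaps in peptide coverage are not hiding further candidates.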